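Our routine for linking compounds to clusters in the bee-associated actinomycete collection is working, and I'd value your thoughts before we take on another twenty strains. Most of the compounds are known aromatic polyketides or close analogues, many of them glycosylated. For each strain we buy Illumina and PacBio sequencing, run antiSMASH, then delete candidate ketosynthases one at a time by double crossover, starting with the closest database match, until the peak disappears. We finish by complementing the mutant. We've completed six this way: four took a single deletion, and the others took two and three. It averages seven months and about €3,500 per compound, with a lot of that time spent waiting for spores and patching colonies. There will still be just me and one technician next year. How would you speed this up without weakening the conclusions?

Your first candidate was right four times in six, so I'd keep deletion and complementation and tackle the waiting.

1. Sequence all twenty together, dereplicate by LC-MS/MS and group clusters with BiG-SCAPE. Delete in one tractable representative per family, reporting the rest as assigned by homology.
2. Rank candidates by chain length factor phylogeny, cyclases and sugar genes, deleting two in parallel when it's close. Among moderate matches, start with the cluster encoding your compound's distinctive sugars, even if it scores lower, since core genes are conserved across different products. This won't always hold, so check by deletion.
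3. Run staggered batches of four or five, building complementation constructs upfront.
4. Pilot CRISPR-BEST base editing to avoid the second crossover, or add gusA to your vector to reduce patching.

Where a confirmed known compound closely matches an experimentally validated cluster throughout, I'd skip the genetics and report it as inferred. That probably saves the most time.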